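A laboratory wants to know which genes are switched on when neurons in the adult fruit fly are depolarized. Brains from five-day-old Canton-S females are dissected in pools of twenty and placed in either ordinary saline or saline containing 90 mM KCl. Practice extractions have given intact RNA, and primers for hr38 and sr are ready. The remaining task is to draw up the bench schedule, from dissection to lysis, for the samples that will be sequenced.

Activity-regulated mRNA builds up more slowly in KCl-treated fly brains than after optogenetic or thermogenetic firing. At the hour that suits those stimuli, expect hr38 to be up only two- to threefold, sr to have barely moved, and stress genes to dominate the hits. Therefore, keep the brains in high KCl continuously for about 90 minutes, then lyse them immediately, alongside saline controls incubated equally long. The evidence for this timing is limited, and the peak may come later, so compare 60, 90 and 120 minutes if you can spare the brains.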